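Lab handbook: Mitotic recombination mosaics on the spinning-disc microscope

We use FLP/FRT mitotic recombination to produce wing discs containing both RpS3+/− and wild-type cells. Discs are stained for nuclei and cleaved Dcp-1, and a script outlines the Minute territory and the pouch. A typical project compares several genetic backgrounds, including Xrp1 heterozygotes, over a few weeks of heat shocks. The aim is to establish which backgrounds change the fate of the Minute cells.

Compare coverage only within one sex, and measure competitive death as its own readout. With mitotic recombination, as with flip-out clones, Minute cells cover substantially less of the pouch in males, while border apoptosis shows no detectable sex difference.

1. **Sex the larvae before dissection and keep them apart.** Male and female values may barely overlap. A mixed sample averages pM + (1 − p)F, with p the male fraction and M and F the two means. Surplus females thus resemble rescue, and surplus males resemble enhancement. This also applies to Xrp1 heterozygotes and knockdowns, where the gap persists.
2. **Put same-sex controls in every heat shock.** Coverage shifts between batches even within a sex. To measure the sex gap itself, use siblings from one vial.
3. **Divide Minute area by pouch area for each disc.** This allows for disc size, but it does not remove the sex difference.
4. **Collect stacks through the whole epithelium.** Dying cells tend to lie basally, so shallow stacks miss them.
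5. **Score death in two zones.** Divide apoptotic losers by all losers within 8 µm of winners, then do the same for clone centres. Border death is fairly steady between batches and reports competition more directly than area does.
6. **Read coverage and death together.** Less coverage with unchanged border death points to growth. Blocking apoptosis can lower border death without raising coverage.
7. **If you doubt the induction, run neutral clones and an autosomal hs-FLP.** Expect no sex gap in the neutral clones and a continuing Minute gap with autosomal FLP. That pattern argues against X-linked FLP dosage.
8. **Report the sex and limit the claim.** The evidence comes from one laboratory and the mechanism is unknown, so write "lower coverage in males" without claiming stronger competition. Check other tissues and competition types afresh, since females reportedly eliminate more losers in Myc supercompetition.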